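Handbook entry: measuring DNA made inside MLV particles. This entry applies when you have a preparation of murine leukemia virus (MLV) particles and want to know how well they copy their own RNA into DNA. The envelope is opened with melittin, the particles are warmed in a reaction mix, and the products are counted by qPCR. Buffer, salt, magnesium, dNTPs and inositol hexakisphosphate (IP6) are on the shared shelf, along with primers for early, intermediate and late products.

A quick run with only those reagents would make competent particles look defective, with little DNA and almost no products of about 1.5 kb. Efficient synthesis in this system also requires millimolar ribonucleoside triphosphates (rNTPs), for reasons that remain unknown.

1. Plan the mix around the rNTPs, because they are the easiest requirement to miss. Use neutralized stocks for final concentrations of 6.7 mM ATP, 1.75 mM GTP, 0.7 mM UTP and 0.18 mM CTP. Even fivefold dilution severely impairs synthesis. ATP or CTP alone at 6.7 mM can substitute. GTP, UTP and extra IP6 cannot, although they stabilize cores.
2. Include, at final concentration, 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 52 µM dATP, 60 µM dCTP, 46 µM dGTP, 80 µM dTTP, 40 µM IP6 and 6.25 µg/mL melittin. Prepare everything as one 2x mix. It works with nucleotides exceeding magnesium, so do not correct for chelation without testing.
3. Treat the particles with DNase, because leftover plasmid amplifies too. Inactivate the enzyme to protect the new DNA.
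4. Combine 10 µL of 2x mix, 8 µL of particles and 2 µL of water. Incubate for 10 hours at 37 °C. Run a time course before extending this, since early and intermediate products can decline.
5. Column-purify the DNA and quantify all three stages, as late products depend most on IP6. Confirm long products by endpoint PCR.
6. Run controls that separately lack rNTPs, IP6, melittin and dNTPs, plus one containing AZT triphosphate. Each should markedly lower a genuine signal.
7. Optimize on DNA yield, because core recovery keeps improving at IP6 levels that hinder synthesis. Aim for 40–80 µM IP6 and about 3–12.5 µg/mL melittin.

The rNTP requirement is established in only one MLV buffer system. Repeat that omission control if you change the dNTPs, free magnesium or virus.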